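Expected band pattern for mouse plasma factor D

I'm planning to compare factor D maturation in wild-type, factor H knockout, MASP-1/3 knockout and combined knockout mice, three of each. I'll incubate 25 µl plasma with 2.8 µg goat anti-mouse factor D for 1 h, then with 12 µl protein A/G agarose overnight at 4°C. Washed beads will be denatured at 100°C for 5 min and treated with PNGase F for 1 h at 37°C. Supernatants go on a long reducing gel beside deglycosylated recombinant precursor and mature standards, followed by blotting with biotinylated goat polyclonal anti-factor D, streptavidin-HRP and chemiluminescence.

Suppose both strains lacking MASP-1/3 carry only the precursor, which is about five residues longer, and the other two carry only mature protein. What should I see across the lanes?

I'll check the capture first. At roughly 1 to 10 µg/ml, 25 µl of plasma supplies 25 to 250 ng of factor D, or about 1 to 10 pmol. The antibody is about 19 pmol, which is enough if it is affinity purified. Plasma also brings some tens of micrograms of IgG, which may approach the beads' capacity. That could reduce recovery, but a blot needs only around a nanogram, so even partial capture should do.

That IgG also releases micrograms of light chain near 25 kDa, close to deglycosylated factor D. Streptavidin detection avoids the anti-IgG secondary that would light it up. Its bulk could still broaden or nudge the bands relative to the pure standards, but the plasma lanes should carry broadly similar loads, so their order should survive. If alignment looks odd, I would add the standards to a mock plasma precipitate.

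Then I ask whether the shift is visible. Five residues add about 0.6 kDa, or 2 to 3%, giving roughly a millimetre or two on a long gel of suitable percentage. That is small but resolvable once the heterogeneous glycans are gone. PNGase F should manage this in an hour on denatured protein, with any SDS countered by nonionic detergent as usual. A leftover glycan would add around 2 to 3 kDa, too much to be mistaken for the propeptide.

I therefore expect one main band at roughly 25 to 26 kDa in every lane. The three wild-type and three factor H knockout samples should run with the mature standard. The three MASP-1/3 knockout and three combined knockout samples should run slightly higher, with the precursor standard. There should be no precursor and mature doublet, and although intensities may vary, factor H status should not change the band's position.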